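Attaching a label can change a molecule's interactions, even when the usual controls look sound.

In protein analysis, phosphate-bearing peptides are collected on iron-loaded columns. Adding tandem mass tags can make them wash through, although their phosphates remain intact. Because pooled samples suffer the loss together, their ratios reveal nothing.

In yeast genetics, one cell-cycle mutant reportedly aggravates problems in completing division when tagged, but eases them when untagged. The mechanism is unknown. Testing tagged normal protein would miss any effect requiring both tag and mutation.

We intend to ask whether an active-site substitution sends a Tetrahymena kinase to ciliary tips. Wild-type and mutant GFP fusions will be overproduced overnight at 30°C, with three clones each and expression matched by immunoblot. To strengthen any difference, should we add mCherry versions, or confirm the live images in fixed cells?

All the planned controls share one label, so its influence is never varied and can pass for biology. The cases align in logic, without a demonstrated common mechanism.

- The mass tag and yeast tag correspond to GFP.
- Normal peptide ratios correspond to matching immunoblots, which miss local concentration.
- The yeast mutation corresponds to the active-site substitution.

With such a kinase, GFP can produce mutant-only tip accumulation, possibly by self-associating where crowded. We might wrongly conclude that activity governs departure from tips.

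Choose mCherry, which is unrelated and monomeric. Fixed cells, replicate clones, matched expression and tagged wild type all leave a tag–mutation interaction untested. Keep promoter, linker and position unchanged, confirm wild-type activity, and compare four sets of tip-to-shaft ratios at similar expression. Pursue accumulation seen under both tags, and resolve disagreement by antibody staining of untagged mutant.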